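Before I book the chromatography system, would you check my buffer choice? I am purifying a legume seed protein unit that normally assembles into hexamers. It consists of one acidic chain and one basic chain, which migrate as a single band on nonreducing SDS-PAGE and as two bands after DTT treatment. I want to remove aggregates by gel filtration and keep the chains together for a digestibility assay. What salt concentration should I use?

Use your ordinary neutral buffer with 150 mM NaCl, or more if solubility requires it, and leave out reducing agents. Dropping to about 5 mM is useful when partners depend on weak charge attraction and separate as the column dilutes them. Your gels show that these chains are joined by a disulfide bond, which neither salt nor dilution will break. Very low salt would only risk precipitation and adsorption. Run the column normally, discard the aggregate fractions, and confirm the linked chains in the main peak on a nonreducing gel.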